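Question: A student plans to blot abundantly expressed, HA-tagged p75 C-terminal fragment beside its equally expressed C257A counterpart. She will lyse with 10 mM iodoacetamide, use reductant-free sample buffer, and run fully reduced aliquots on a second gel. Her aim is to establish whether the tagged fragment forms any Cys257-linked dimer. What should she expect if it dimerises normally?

Model answer: Samples that are only partly dissociated can leave some protein outside the expected bands, distorting their relative strengths. This fragment may well smear and show little monomer without reductant, probably because it aggregates. Anyone comparing dimer with monomer would therefore use 1% β-mercaptoethanol, below the usual 5%, to clear the smear and retain the dimer.

Lost monomer misleads only when its amount enters the conclusion, however, and she is asking whether dimer exists at all. Undercounting monomer cannot create a discrete, dimer-sized band that depends on Cys257.

She should expect a band near 50 kDa, possibly against a smear, which is missing from C257A and collapses on full reduction. That answers her question, and she can proceed with the reductant-free buffer.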